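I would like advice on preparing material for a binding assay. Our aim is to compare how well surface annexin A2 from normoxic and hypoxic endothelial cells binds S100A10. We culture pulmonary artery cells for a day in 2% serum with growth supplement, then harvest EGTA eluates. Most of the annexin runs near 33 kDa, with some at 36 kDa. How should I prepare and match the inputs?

Grow both cultures with 30 µM fresh chymostatin plus 0.66 µM α2-antiplasmin, and match inputs only once they are almost entirely 36 kDa. S100A10 binds the annexin N-terminus, which your smaller form has probably lost, so unequal clipping could masquerade as altered affinity.

Blocking plasmin alone is unlikely to rescue it. Even 2% serum appears to supply enough chymotrypsin-like activity to make most of that band, while plasmin generates a fragment of nearly equal size. Either can continue when the other is blocked.

First remove existing surface protein using 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Add both inhibitors as the cells return to medium, and elute within 24 hours. Inhibitors added at harvest cannot reverse earlier cuts.

Check the eluates with a C-terminal antibody against stripped-cell lysate. Because support comes from qualitative blots of a single line, pilot neither, each and both inhibitors at each oxygen level. Treat any shifted or sharpened fragment as incomplete protection, even if it is weaker.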